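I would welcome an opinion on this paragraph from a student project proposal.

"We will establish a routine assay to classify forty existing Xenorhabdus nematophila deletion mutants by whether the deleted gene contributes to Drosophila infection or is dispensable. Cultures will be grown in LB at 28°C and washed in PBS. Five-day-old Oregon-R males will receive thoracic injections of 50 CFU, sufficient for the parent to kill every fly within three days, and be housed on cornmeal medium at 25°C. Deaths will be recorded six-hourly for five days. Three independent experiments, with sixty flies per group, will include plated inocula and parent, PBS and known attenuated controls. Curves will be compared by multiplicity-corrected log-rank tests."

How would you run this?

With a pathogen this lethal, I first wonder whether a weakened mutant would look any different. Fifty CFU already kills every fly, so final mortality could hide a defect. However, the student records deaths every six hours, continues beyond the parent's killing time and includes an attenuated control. That should reveal severe defects, but the proposal also wants to call genes dispensable. What would a mildly impaired mutant do at this dose? If 50 CFU is well beyond what a fly can contain, a strain that has lost part of its advantage may still overwhelm it at nearly the same speed. The curves would overlap however often I scored them, and a strongly attenuated control could look convincing all the while. I have to judge whether a dose is low by its outcome, and no fly survives this one.

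Nearer the point where the host sometimes wins, a small defect has a better chance of producing later deaths and more survivors. Delivery becomes noisier there, but even a mean of ten cells leaves almost no fly uninfected by chance, and the plated inocula will show whether strains received matching doses.

I would titrate the parent downward in roughly threefold steps until a few of the sixty flies survive. Every mutant that resembles the parent at 50 CFU would then be retested at that lower dose, with the same controls and replication, before its gene is classified.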